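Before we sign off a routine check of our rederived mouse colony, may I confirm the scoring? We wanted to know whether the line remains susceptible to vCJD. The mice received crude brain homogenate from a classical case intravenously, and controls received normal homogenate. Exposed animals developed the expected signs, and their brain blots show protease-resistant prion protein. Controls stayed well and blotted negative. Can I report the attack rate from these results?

Yes, go ahead with the brain results. Undercounting becomes a concern after intravenous blood products, particularly plasma or other soluble infectivity, which can cause cord-only deposits or illness without detectable abnormal prion protein. Those experiments need spinal immunohistochemistry on every animal. Your inoculum was crude brain homogenate from a classical case, for which standard brain testing is adequate, and your signs and blots agree. Divide the number of positive mice by the number exposed and tested, attach an exact binomial confidence interval, and report the negative controls alongside. The line remains susceptible.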